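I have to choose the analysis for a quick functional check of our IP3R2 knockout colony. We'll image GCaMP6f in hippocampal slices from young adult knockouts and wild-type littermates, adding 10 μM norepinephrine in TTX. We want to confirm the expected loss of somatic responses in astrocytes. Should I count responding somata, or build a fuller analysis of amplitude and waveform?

Neuronal firing could drive astrocytes indirectly, but TTX takes care of that.

A tally discards size, so it conceals an effect whenever most mutant cells keep a weaker response. That can occur in the ventral tegmental area, where knockout somata may sustain a rise about a third of wild-type height. Reports there conflict even for wild types, and I'd have to verify those locally and compare waveforms.

But my slices are hippocampal, where this deletion is well established to remove most somatic responses. With few cells left to cross the threshold, a count captures the difference. I'll count somata exceeding baseline by four standard deviations and compare the fractions between littermates.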